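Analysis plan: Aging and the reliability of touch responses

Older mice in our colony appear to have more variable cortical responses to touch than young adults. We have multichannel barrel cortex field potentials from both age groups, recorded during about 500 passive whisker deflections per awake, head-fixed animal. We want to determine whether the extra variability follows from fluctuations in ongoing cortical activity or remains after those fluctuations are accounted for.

The age comparison rests on residual variance, so any state dependence we fail to capture will be misread as unreliability. The standard 1–5 Hz synchronization measure derives from anesthesia and may leave roughly a third of the predictable variance in the residuals of awake mice. That loss need not be equal across ages.

We will therefore tune the measure for every recording, using an identical search in both groups. Candidate ratios will divide power in a band by 1–50 Hz power during the two seconds before deflection. Bands will begin at 1, 2 or 4 Hz and end anywhere from 5 to 45 Hz.

Each ratio, together with onset level, will predict two principal component weights describing the first 25 ms of the response. We will use one channel near layer 4, as further channels are unlikely to help. Five-fold cross-validation within 70% of trials will determine the band.

The other 30% will supply variance explained for the tuned and standard bands, checked against shuffled trials. We will then compare tuned residual variance between ages, treating each mouse as one observation and listing its band. Residuals will be described as unexplained by these predictors.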